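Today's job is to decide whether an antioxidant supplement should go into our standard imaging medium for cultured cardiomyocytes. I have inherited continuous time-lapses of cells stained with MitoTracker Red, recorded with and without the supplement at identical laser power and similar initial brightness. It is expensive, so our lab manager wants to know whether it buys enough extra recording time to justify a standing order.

Extra time only counts if the dye is still marking mitochondria. Under prolonged light it can drain into the endoplasmic reticulum and continue shining there. If the supplement reduces that escape, untreated cells could look just as bright overall, or briefly brighter, and I would reject something useful.

So I will follow the mitochondria themselves. I'll smooth a working copy slightly, let Otsu choose a new cutoff at each time point, and transfer those selections to the untouched images. After subtracting cell-free background, I'll express their mean as a fraction of its opening value and draw the whole-cell version on the same axes. The time gained is the difference between media in when the mitochondrial trace crosses 0.8. I'll compare endpoints too.

I also want two separate readouts, namely cytoplasmic signal relative to mitochondrial signal, both background-corrected, and the time until tubules become 25% wider.

These cells are crowded and the segmentation is unvalidated. I'll trust traces only while selections keep dim mitochondria and omit reticulum, and recommend buying only if the benefit survives small cutoff changes.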